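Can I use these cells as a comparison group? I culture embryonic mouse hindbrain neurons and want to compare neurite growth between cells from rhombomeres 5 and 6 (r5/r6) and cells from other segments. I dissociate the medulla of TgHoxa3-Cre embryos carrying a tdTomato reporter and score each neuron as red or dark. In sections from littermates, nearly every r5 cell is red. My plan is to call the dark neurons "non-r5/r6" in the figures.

That name would be wrong, since your dark group will include neurons from caudal r6. The transgene is active in r5 and the rostral part of r6 only. Even perfect labeling in r5 tells you nothing about a region where Cre is missing, and having r6 cells in both groups could blur a real difference in growth.

Prepare the cultures from MafB-Cre embryos with the same reporter, as that line takes in all of r6. Before relying on it, collect stage-matched embryos around E11.5 from separate MafB-Cre, TgHoxa3-Cre and Egr2-Cre crosses. Egr2-Cre gives stripes in r3 and r5, and the back of the second stripe marks the start of r6. Measure each other domain from that level. The evidence on these edges is limited, and they may shift with reporter and strain.

Score only cells with a neuronal marker, because microglia express MafB, and check for late Cre expression, because some neurons do too. For existing cultures, name the red group "r5 and rostral r6" and state that the dark group can include caudal r6.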